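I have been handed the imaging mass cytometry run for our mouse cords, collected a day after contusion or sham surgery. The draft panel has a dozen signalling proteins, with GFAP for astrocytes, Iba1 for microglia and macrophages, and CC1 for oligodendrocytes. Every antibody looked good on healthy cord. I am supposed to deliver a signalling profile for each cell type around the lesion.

My worry is the CC1 gate. Grey matter neurons can pick up CC1 labelling this soon after contusion, and switching to metal tags will not change what the antibody binds. Testing healthy cord would miss that, leaving neuronal signals in my oligodendrocyte profile.

I need channels for SOX10 and NeuN. In grey matter I will require nuclear SOX10 plus CC1, and profile neurons separately. White matter gets its own analysis, since CC1 still serves there. The effect is poorly characterised, so I will first measure CC1 and NeuN overlap on injured and sham pilot sections.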